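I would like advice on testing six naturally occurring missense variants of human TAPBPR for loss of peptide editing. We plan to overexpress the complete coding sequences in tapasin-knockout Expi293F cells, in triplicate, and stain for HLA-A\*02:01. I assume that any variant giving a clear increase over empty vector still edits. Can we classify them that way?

No, that could pass a defective variant. Ordinary TAPBPR, overexpressed within these cells, raises surface HLA even when TN6 mutations disrupt its binding to folded MHC-I.

Reclone all six as luminal domains anchored by the HLA-G transmembrane domain. Include matching wild-type and TN6 constructs, since only the former rescues with this anchor. At 24 hours, divide each variant's gain over empty vector by wild type's gain, and check total and surface TAPBPR. Use those scores to flag candidates, and classify them after measuring peptide exchange with purified ectodomains.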